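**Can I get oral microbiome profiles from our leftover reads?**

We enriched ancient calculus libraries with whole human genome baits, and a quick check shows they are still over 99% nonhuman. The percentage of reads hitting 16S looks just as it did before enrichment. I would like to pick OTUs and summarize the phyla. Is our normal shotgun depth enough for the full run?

**Best answer:** Capture can halve the share of calculus 16S hits that receive an OTU, even with a steady hit percentage, under 1% human DNA, and longer human fragments. Your normal depth may therefore fall short, so budget double, checking duplication first.

Predict usable reads as captured 16S hits × shotgun assignment rate × 0.5. That factor is provisional, so test it by processing a few libraries identically before and after enrichment. Rarefy according to assigned counts. The phylum proportions should still resemble those from shotgun data.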